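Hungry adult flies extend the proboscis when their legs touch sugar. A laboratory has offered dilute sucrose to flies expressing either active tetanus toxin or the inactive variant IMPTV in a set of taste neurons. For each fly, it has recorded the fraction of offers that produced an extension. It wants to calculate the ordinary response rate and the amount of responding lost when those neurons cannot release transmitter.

Each recorded rate arises from an ordinary tendency to respond, reduced by whatever the manipulation costs. Let B be the mean rate in flies expressing neither protein. Let n be any loss that occurs without synaptobrevin cleavage, and s the further loss from synaptic block. With comparable expression, the inactive and active groups have these means:

I = B − n

T = B − n − s

Subtraction gives s = I − T. However, these two measurements cannot separate B from n. Calling I the ordinary rate silently sets n to zero, although inactive toxin can itself weaken behavior. When both losses are positive, B > I > T, and I is an underestimate.

B must therefore be measured. Test flies carrying UAS-TNT and the driver's empty landing site together with both expressing groups, in matched backgrounds, adding driver-only flies to check for GAL4 effects. Report B as the ordinary rate, with Tukey intervals for B − I, I − T and B − T.

The term n may be negligible here, but it has no universal value. Estimate it again whenever the driver, sugar or concentration changes.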